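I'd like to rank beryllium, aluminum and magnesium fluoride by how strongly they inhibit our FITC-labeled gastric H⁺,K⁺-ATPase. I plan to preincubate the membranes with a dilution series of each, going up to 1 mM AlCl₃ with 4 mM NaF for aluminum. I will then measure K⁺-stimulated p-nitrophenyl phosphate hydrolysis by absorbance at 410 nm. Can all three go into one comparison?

Yes, they can. Aluminum fluoride is troublesome when this enzyme's FITC emission is used to assign conformations, since your top concentration produces a steep loss of fluorescence that looks to be artifactual. You are measuring the absorbance of released p-nitrophenol, so the label's brightness never enters the result. The labeled pump also retains close to its normal sensitivity to each analog. Your substrate is well chosen, too, as FITC prevents ATP binding while leaving this phosphatase activity available.

1. Keep protein, pH, temperature and preincubation time the same across the series.
2. Include an uninhibited sample, and run matching tubes without K⁺ for background subtraction.
3. Stop the reactions while product formation is still linear, and read the absorbance.
4. Express the K⁺-stimulated rates as fractions of the uninhibited rate, and fit a half-inhibitory concentration for each analog.
5. State which component you varied and which you held fixed, because the apparent potency depends on both metal and fluoride.

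Run all three series as planned, and rank aluminum fluoride on the same footing as the other two.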